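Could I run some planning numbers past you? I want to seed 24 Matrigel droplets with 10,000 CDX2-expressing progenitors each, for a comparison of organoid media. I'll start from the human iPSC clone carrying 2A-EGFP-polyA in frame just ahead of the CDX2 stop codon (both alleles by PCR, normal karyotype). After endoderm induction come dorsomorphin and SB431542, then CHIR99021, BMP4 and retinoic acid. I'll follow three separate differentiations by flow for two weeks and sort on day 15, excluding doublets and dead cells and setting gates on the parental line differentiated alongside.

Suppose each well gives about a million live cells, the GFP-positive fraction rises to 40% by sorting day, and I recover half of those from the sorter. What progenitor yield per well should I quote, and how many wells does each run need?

Let's start with what we're counting, because the arithmetic treats a green cell as a CDX2-expressing cell. Could the reporter be on in the wrong cells? Here EGFP is made from the endogenous CDX2 transcript, in the same reading frame, so making GFP requires translating CDX2. Both alleles are tagged, and the differentiated parental line gives us the right autofluorescence gate. The added polyA does bypass the native 3′ untranslated region, which could shift expression levels, but that is unlikely to switch the locus on in a negative population.

We could also ask about lingering GFP, since its half-life is roughly a day and a cell that recently shut CDX2 off would still look green. But we're sorting a population in which expression has been rising, so those cells should be a small minority.

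Now we can see how much error would matter. A million live cells at 40% positive gives us 400,000, and recovering half leaves 200,000. Our 24 droplets at 10,000 cells each need 240,000, which is 1.2 wells. Two wells give us 400,000, so more than 40% of the collected cells would have to be misidentified or lost afterwards before we had too few. Reporter lag is very unlikely to approach that, and the margin should also cover ordinary spinning and pipetting losses.

So we quote about 200,000 sorted CDX2-GFP-positive progenitors per well and plan on two wells per run, or six across the three differentiations if each seeds 24 droplets. That leaves about 160,000 spare cells per run.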